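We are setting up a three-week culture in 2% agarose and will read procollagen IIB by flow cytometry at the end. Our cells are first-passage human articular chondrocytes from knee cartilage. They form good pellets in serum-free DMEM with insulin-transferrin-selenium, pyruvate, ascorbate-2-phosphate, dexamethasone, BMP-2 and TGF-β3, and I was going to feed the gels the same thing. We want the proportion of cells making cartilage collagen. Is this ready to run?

These percentages come from cells that survive in the gel and are then released and stained. Survival in pellet medium becomes a concern when serum-free-expanded marrow stem cells are embedded in agarose, and those cultures should receive 5% defined expansion medium throughout induction. Your cells are chondrocytes, which survive without it, so go ahead with your existing recipe.

On day 21, digest the gels with agarase, apply a fixable viability dye, then fix, permeabilize and stain. Divide the number of live procollagen IIB-positive cells by the total number of live cells.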